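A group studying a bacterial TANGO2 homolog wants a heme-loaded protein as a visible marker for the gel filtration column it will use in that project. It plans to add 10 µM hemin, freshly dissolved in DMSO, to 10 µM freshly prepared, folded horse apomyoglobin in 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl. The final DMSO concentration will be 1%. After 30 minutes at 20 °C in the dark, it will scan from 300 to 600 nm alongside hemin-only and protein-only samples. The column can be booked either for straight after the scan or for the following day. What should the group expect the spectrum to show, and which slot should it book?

Start with what is in the tube. Folded apomyoglobin has one empty heme pocket, and you are supplying one hemin per protein at concentrations far above the dissociation constant. Binding is fast, so thirty minutes should be ample. The iron arrives ferric and there is no reductant, which makes metmyoglobin the expected product.

Now, absorbance in this range mostly reports the heme and its surroundings, so colour alone does not demonstrate binding. Free hemin absorbs too, but in this buffer it tends to associate and give a low, broad band around 385 nm. Heme held singly in the pocket, with histidine on one side and water on the other, should give a much taller, narrower band near 409 nm. Hemin stuck loosely to the protein surface would be unlikely to mimic that sharp shape, and the hemin-only sample lets you see the difference directly.

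Could anything else interfere? Residual heme in the apoprotein would give the same peak, but the protein-only scan will expose it. DMSO at 1% is too dilute to be likely to unfold the protein or compete for the iron. At pH 7.9, a small fraction will carry hydroxide in place of water, which should alter the spectrum only slightly. Aggregated hemin could load slowly, but a fresh stock added directly to protein limits that risk.

Then consider whether waiting buys anything. The reaction should already be essentially finished, and the pocket holds ferric heme tightly enough to keep it during gel filtration. A slight concentration mismatch would leave a little free hemin or colourless apoprotein, and neither would move the myoglobin peak.

I would expect a sharp Soret peak near 408 to 409 nm, with an absorbance of roughly 1.5 to 1.9 in a 1 cm cell, a weak band near 500 nm, and a nearly flat protein-only trace. Book the slot straight after the scan. Follow elution at 409 nm, because dilution may make the band too faint to see by eye. I am very confident of the spectral shape and the booking, and less so of the exact peak height.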